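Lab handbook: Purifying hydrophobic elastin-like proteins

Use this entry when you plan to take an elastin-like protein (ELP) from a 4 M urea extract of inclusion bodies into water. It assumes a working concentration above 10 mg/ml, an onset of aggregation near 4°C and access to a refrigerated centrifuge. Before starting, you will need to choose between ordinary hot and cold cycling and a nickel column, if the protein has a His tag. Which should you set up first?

The usual approach is to cycle with a long cold spin, or to skip cycling because the protein seems too insoluble. The first can waste product, and the second overlooks recoverable protein. The transition covers a range of temperatures, so an ELP that starts aggregating near 4°C can stay mostly in the supernatant, with losses that grow with spin time.

This is known for His-tagged ELP[V2Y-45], where 30 minutes can lose about a third and 2 minutes halves that loss. For other constructs, treat it as a risk and test it as follows.

1. Precipitate with 0.4 M ammonium sulfate and spin for 20 minutes at 25°C and 17,000 g. This separates the protein from urea, which raises its transition temperature.
2. Resuspend in 4°C water at 7.5 ml per gram of pellet, and pre-chill the rotor. Warming near the transition creates more particles.
3. **Spin for only 2 minutes at 4°C and 17,000 g, and keep the pellet.** Longer runs remove more of whatever is still settling. Some product pellets even in a short run.
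4. On a first prep, also spin a matched aliquot for your usual time. Measure both sample temperatures and improve cooling if they rose, because centrifuge warming may be the main reason for the extra loss.
5. Compare volume-matched pellets and supernatants on a gel. This locates the product and shows any cost in purity, which has not been established either way.
6. Leave the supernatant at room temperature for 30 minutes, spin for 20 minutes at 25°C and 17,000 g, and collect the pellet. Do not shorten this run, since its purpose is to sediment the product.

If both cold spins lose similar, substantial amounts, try re-extracting with cold water. A little urea is another option, of unproven benefit. Nickel affinity in 4 M urea followed by desalting is the fallback, and for ELP[V2Y-45] it gives similar purity with slightly lower yield. Set up cycling first, using the shortest cold spin that gives acceptable purity.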